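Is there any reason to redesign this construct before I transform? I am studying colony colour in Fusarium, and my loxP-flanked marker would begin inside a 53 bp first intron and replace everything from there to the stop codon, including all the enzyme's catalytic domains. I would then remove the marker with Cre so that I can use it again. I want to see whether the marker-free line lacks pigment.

Most people would simply transform, excise and score colour, and that is right here. A loxP scar matters when a gene must work again: in a short Fusarium intron it can substantially impair function despite intact splice signals. Results differ between labs, so for reversible designs you insert just upstream of the start codon and check recovery beside the wild type.

Your construct deletes the catalytic domains for good, leaving no function for a scar to impair. Use it unchanged, confirm excision by the usual PCR, and score the colonies.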